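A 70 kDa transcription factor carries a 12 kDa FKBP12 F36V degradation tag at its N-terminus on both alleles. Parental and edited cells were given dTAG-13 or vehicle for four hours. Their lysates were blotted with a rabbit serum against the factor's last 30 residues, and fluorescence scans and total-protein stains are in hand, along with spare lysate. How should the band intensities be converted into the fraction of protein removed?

Begin with what produces a band. Within the linear range, its background-subtracted intensity is S = k × L × C, where C is the protein's abundance in the lysate, L is the amount loaded, and k covers transfer, antibody binding and detection.

A small S implies a small C only if k is adequate. That can fail when a tag is attached to the very end against which a serum was raised. Binding may require the free terminus, in which case k can drop to zero for the fusion. Here, however, the tag is at the N-terminus and the serum recognises the C-terminus. The last 30 residues and their free carboxyl group are unchanged, so ordinary densitometry with this serum is appropriate.

Dividing by loading gives N = S / L = k × C. Treated and vehicle samples of the edited line contain the same fusion and share a membrane, so k cancels:

Fraction removed = 1 − N(dTAG-13) / N(vehicle).

The procedure follows from those terms.

1. Locate the fusion in vehicle-treated edited cells at about 82 kDa, the native mass plus the tag. The parental lanes mark where any untagged factor would run.
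2. Run twofold dilutions of that edited lysate alongside the samples. These show where intensity is proportional to amount, and how small a fraction can be seen.
3. Subtract local background from each fusion band and divide by the total-protein signal for its lane.
4. Apply the formula to each biological replicate. If the treated band is invisible, report a bound set by the last visible dilution. A limit of one part in sixteen, for example, would support removal of more than about 94%.
5. Look below the main band for a persistent fragment, since a C-terminal piece cleaved from the tag would escape degradation.

The result can be reported as depletion using the serum already in hand.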